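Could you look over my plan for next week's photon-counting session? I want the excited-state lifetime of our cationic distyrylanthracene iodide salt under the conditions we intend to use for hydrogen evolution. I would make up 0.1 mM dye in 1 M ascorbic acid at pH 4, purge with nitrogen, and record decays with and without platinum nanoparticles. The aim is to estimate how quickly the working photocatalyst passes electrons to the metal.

Those cuvettes would give you the lifetime of the wrong species. At 0.1 mM this dye remains dissolved, even in 1 M ascorbic acid, and yields no detectable hydrogen with platinum. The working catalyst is its aggregate.

Include 25 µL of 1 M sodium iodide per mL of final sample, mix quickly, and do not anneal, since that costs most of the activity. Look for brighter emission and more scattering than in a cuvette given water instead. Then record your decays, with and without platinum, on samples that both contain 25 mM iodide.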